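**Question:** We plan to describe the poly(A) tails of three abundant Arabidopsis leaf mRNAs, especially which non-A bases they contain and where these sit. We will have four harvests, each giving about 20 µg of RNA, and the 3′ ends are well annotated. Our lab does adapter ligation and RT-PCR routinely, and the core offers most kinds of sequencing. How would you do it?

**Best answer:** Whichever protocol you choose, every molecule from every harvest will pass through it. Anything it adds or favours will recur faithfully, so the result can be highly repeatable and still depend on the protocol. Neuroscientists meet this when matching neural network layers to brain regions: the best layer holds across groups of listeners, then changes with the scoring metric.

Your harvests are their listeners, and your library preparation is their metric. On maternal mRNAs, ligation-PCR amplicons can show about as much U as A at the first tail position, while other methods show little enrichment. Nobody knows why. In leaves this is only a suspicion, but it could have you describing a uridylation step that doesn't exist.

Make amplicons, but reserve RNA from the same harvests for ribodepleted RNA-seq, since reprocessing amplicon reads cannot exclude their bias. Check the UTR boundary against the genome, and at each position divide the U count by the number of tails reaching it. A few dozen RNA-seq junction reads per transcript can distinguish half from a few percent. Compare presence, frequency and position separately, give counts for each method, and interpret only the features on which they agree.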